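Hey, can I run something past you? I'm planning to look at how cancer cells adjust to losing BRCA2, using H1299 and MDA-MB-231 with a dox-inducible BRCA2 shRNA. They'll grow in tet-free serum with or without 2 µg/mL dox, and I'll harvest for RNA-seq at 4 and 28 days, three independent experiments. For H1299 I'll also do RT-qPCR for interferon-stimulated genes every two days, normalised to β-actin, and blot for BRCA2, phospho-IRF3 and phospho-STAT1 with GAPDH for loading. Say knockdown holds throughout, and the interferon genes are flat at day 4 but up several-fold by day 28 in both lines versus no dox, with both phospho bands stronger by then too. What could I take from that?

Let's start with doxycycline, which induces the hairpin but also reaches mitochondrial ribosomes. At 2 µg/mL it can cause mitochondrial stress, and our untreated cells don't control for that. Those effects usually begin within days, though, so it is a less likely source of a late, several-fold interferon response.

Next, could the hairpin build up and trigger RNA sensors? It is processed, degraded and diluted by division, so it should plateau within days. Direct sensing would need to stay silent at day 4, then emerge at a similar dose, which fits poorly.

Then we follow BRCA2 loss. Successive divisions generate broken chromosomes and micronuclei, whose DNA can activate cGAS-STING, IRF3, interferon and STAT1. That naturally takes time. At readout, a shift in β-actin could distort qPCR, but could not explain RNA-seq and both phospho bands.

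We can reasonably take this as delayed activation of interferon signalling, most likely caused by chronic BRCA2 loss, with the H1299 series dating its onset. A nontargeting hairpin given doxycycline for 28 days and a second BRCA2 hairpin would secure that attribution. We would need cGAS or STING depletion to name the sensor, and the result alone doesn't show that the response helps cells adapt.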